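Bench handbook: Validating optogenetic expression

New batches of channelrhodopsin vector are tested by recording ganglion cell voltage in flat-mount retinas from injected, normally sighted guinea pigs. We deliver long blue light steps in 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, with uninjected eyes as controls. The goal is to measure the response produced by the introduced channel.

1. Include 1 μM ACET, a GluK1 kainate antagonist, before measuring amplitudes. In mouse, the other three drugs can spare OFF input, causing steady hyperpolarization and offset bursts that would distort your measurement.
2. Compare voltage in uninjected retina before and after ACET, with a time-matched control. Mouse findings are mixed across labs and may not transfer to guinea pig.
3. Expect nearly flat controls, or consider melanopsin, only once ACET is present, since it removes most leakage.
4. Do not substitute population spike recordings, because they can miss residual hyperpolarization.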